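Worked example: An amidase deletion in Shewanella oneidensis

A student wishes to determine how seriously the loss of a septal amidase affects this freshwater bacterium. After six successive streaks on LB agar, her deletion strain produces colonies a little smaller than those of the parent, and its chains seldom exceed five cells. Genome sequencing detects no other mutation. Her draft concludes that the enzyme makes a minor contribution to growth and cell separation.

Her conclusion is premature. Six streaks may be enough for a severe defect to become mild, even with a clean genome. Such fading is documented only qualitatively, in another species, so she must test for it. She should remake several independent mutants, freezing and examining them immediately, however poorly they grow. After streaking these and the parent six times, she should compare early and late stocks together for growth and the full range of chain lengths. If they differ, she reports both with passage numbers and judges severity from the earliest.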